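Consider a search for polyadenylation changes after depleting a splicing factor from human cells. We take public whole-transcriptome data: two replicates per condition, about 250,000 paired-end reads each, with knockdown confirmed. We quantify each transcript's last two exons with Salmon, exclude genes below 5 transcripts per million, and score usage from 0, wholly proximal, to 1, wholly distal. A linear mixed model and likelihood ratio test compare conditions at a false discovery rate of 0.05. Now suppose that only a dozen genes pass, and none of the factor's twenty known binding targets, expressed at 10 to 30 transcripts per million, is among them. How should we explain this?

Suppose the conclusion were that this factor leaves its targets' polyadenylation alone, and that this proved wrong. Confirmed knockdown would not have warned of it, because it shows only that the perturbation worked. Nor would the false discovery rate, which addresses false positives. The expression filter looks like protection, but transcripts per million is a relative measure and does not guarantee enough reads. The unchecked step is how many fragments support each usage score.

With 250,000 pairs, a transcript of average length at 10 to 30 transcripts per million yields roughly 2.5 to 7.5 fragments per library, before mapping losses. Perhaps a third to a half fall in the last two exons, leaving about one to four, and fewer still distinguish proximal from distal ends. A gene at the filter threshold has about one fragment in total. Salmon will still return fractional estimates, which hides how little evidence lies behind them.

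Even with four fully informative fragments per library, or eight per condition, the standard error of a usage difference near the middle of the scale is about 0.25. A substantial biological shift of 0.2 is smaller than that noise. Detecting it after multiple-testing correction needs roughly a few hundred informative fragments per condition, so the shortfall is around fiftyfold or more.

The same sparsity can create hits. Scores may land at 0 in both controls and 1 in both knockdowns by chance, and a model fitted to scores without their counting uncertainty treats this as excellent agreement. The likelihood ratio approximation is also unreliable with four samples.

The result is best explained by inadequate sequencing depth, and it says essentially nothing about whether the twenty targets are regulated. The dozen hits may be very abundant genes or sampling artefacts, so their raw counts need inspection. The next step is to check whether the download is a subsample or one of several runs, then use roughly 30 to 50 million pairs per sample, 3′-end sequencing, or targeted proximal and distal RT-qPCR.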